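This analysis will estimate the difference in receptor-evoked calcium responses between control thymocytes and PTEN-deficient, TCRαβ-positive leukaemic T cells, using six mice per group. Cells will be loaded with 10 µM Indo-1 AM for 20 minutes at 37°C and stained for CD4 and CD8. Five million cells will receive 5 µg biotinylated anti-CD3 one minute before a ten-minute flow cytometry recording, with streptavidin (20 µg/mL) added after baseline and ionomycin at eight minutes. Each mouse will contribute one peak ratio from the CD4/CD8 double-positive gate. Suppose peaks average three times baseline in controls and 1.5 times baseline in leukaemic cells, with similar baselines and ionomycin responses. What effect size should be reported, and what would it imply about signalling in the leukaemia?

If this comparison gave a misleading answer despite matching baselines and ionomycin responses, the fault would probably lie in delivering the stimulus. Ionomycin shows that the dye can report a calcium rise, but it bypasses the receptor, so cells with little surface CD3 would pass that control and still respond weakly.

For that to explain the result, the leukaemic cells would need substantially less CD3 than their comparators. They are, however, TCRαβ-positive, and the receptor reaches the surface together with CD3. The comparators are double-positive thymocytes, most of which carry only low to intermediate receptor levels and nevertheless respond well here. A shortage large enough to remove most of the response is therefore unlikely, although CD3 staining of a spare aliquot would quantify any contribution.

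Cross-linking is also invisible to ionomycin, since unbound biotinylated antibody could consume the streptavidin. Yet 5 µg of antibody is about 33 pmol, against roughly 180–360 pmol of tetravalent streptavidin in an assumed 0.5–1 mL. That leaves ample capacity, and the threefold control response shows that the reagents work.

The effect to report is a peak of 1.5 versus 3.0 times baseline, a difference of −1.5 baseline units, with a confidence interval calculated from the six mice per group. This is a 50% lower normalised peak, or a 75% smaller rise above baseline (0.5 versus 2.0), the latter better describing the evoked response. These percentages refer to the Indo-1 ratio, which is not linear in calcium concentration. The likeliest reading is that coupling of the TCR/CD3 complex to calcium mobilisation is markedly blunted in the double-positive leukaemic cells. The result does not locate the affected step or distinguish a direct effect of PTEN loss from a change acquired during transformation.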